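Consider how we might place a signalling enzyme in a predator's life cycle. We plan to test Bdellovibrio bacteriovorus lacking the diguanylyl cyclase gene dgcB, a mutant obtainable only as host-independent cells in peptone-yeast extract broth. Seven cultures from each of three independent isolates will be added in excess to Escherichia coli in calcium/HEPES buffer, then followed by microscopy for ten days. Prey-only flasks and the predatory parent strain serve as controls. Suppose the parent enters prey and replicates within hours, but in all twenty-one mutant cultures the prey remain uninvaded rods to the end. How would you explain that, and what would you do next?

My first thought is that the mutant has two differences from its parent: it lacks dgcB, and it has been selected to grow without prey. Host-independent isolates carry additional mutations, often at the hit locus, and can prey less efficiently. Could that alone explain the result?

It would have to abolish invasion completely in three independent isolates. Host-independent Bdellovibrio generally retain some predatory ability, and with excess predators and ten days, even a small competent fraction should produce rounded bdelloplasts and multiply. An occasional isolate might lose predation, but all three doing so is unlikely. Recovering the deletion only without prey also fits a gene needed for predation.

I also wonder whether the cells simply cannot reach their prey. A swimming defect can severely impair predation in liquid, though I would expect some chance contacts at these densities. It would mainly change which early step I blamed. A defect confined to growth inside prey, or to escape, fits poorly, because either would leave bdelloplasts.

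I would therefore conclude that DgcB, presumably through the cyclic di-GMP it makes, is needed at or before prey entry and is dispensable for growth in broth. Next I would restore dgcB, comparing it with a catalytically inactive GGDEF variant, and run similarly passaged dgcB-positive host-independent isolates alongside. I expect the active gene to restore invasion. I would then check swimming, bring predator and prey together on agar, and use time-lapse microscopy to separate failures of encounter, attachment and penetration.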